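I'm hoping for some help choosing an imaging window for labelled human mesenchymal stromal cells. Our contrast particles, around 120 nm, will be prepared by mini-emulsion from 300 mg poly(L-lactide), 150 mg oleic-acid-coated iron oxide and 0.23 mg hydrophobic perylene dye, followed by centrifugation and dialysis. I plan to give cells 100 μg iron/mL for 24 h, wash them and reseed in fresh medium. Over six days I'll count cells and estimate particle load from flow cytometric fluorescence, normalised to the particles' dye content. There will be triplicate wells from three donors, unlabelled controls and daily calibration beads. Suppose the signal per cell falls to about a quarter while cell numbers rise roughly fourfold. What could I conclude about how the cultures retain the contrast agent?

You could conclude that the cultures keep most of their label over six days, and that the fall per cell is explained mainly by dilution through division. Four times as many cells, each with a quarter of the signal, contain about the same total as you started with.

A fourfold increase is two doublings, or roughly one every three days, and each division shares a cell's particles between its daughters. Substantial export or destruction of the label would push the signal below what division predicts. If half were lost, for example, you would see about an eighth of the starting signal per cell. Use arithmetic mean fluorescence, with the unlabelled background subtracted, for this calculation. Your beads cover instrument drift, and the three donors will show how consistent the balance is. A modest loss, roughly 10–20%, could still sit within counting and measurement error.

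Fluorescence is an indirect measure of the contrast agent, so could the dye be misleading you? For that to overturn the conclusion, the dye would have to stay in the cells while much of the iron left. Poly(L-lactide) is below its glass transition at 37 °C and degrades over months, and internalised particles of this size tend to remain in endosomes and lysosomes. Even if some dye moved into cell lipids, that would give the iron no route out. Large hidden losses are therefore unlikely within six days.

For your imaging window, the signal per cell will be strongest in the first day or two after washing. Expect about half the starting load around day three and a quarter by day six, assuming steady growth. Image early if you need to detect sparse or dispersing cells. A population that stays together should remain detectable for longer, because its total load changes little.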